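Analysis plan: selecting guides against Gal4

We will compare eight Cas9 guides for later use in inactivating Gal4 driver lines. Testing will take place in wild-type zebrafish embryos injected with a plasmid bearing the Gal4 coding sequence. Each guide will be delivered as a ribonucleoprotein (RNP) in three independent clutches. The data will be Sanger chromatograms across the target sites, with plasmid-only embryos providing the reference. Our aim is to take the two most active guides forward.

The primary outcome will be indel frequency in plasmid recovered from isolated nuclei. Cytoplasmic plasmid appears to remain largely unedited, so total lysate would report nuclear editing multiplied by the unknown nuclear share of plasmid. We could then discard effective guides. Washing cannot remove this intracellular background.

1. We will inject 10 pg of plasmid into the cytoplasm of one-cell embryos, then about 3 fmol of RNP into the yolk. This is twice the dose for ranking genomic guides, and separate delivery prevents cleavage in the needle.
2. At 24 hours, we will dechorionate 20 embryos per sample and wash them three times with 1 mL of buffer (125 mM NaCl, 5 mM MgCl₂, 100 mM glycine, 20 mM HEPES, pH 7.6). Samples will stay ice-cold until digestion, with centrifugation at 4°C.
3. After micropestle homogenization in 20 µL of buffer, we will spin at 10,000 × g for 8 minutes and retain the supernatant separately.
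4. We will resuspend the pellet in 200 µL of buffer, underlay 200 µL of 1 M sucrose in PBS, and spin at 5,000 × g for 8 minutes. The resulting pellet will go through this step again.
5. Nuclei will be brought to 400 µL with 10 mM Tris-HCl (pH 8), 0.1 mM EDTA, 0.2% Triton X-100 and 200 µg/mL proteinase K. They will be held at 55°C for 2–3 hours with occasional mixing, then at 95°C for 10 minutes.
6. We will amplify about 600 bp with backbone-specific primers, using 3 µL per 30 µL reaction. Traces will be analyzed in TIDE, because ICE can overlook low frequencies.

Guides will be ranked by mean editing at equal doses. If all saturate, we will repeat with less RNP.

As supporting evidence is slim, each clutch will include a cloned endogenous target and its proven guide. We expect somewhat less plasmid than genomic editing in the same nuclei. Editing confined to the genome will prompt a review of carryover and dose, with the retained supernatant showing whether fractionation enriched edited copies.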